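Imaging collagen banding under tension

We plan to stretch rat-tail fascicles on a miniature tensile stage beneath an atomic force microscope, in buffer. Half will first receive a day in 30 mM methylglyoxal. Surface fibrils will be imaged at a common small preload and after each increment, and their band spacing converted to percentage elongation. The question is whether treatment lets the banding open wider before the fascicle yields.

1. Save every spacing in nanometres, because percentages hide where a fibril began. By X-ray scattering, hydrated rat-tail fascicles given this treatment have a period almost 2 nm below controls at 1.5 MPa. That is unconfirmed for surface imaging at other preloads, so use these steps as a starting point.

2. Before calculating elongation, compare the preload spacing, D₀, across groups under identical stress, buffer and scanner calibration. This is the essential check, since fibrils that begin shorter score higher percentages at any given spacing.

3. Use (D − D₀)/D₀ as usual if the difference is below what the microscope resolves, or trivial against control extension to yield.

4. Otherwise, begin with absolute spacing at the fascicle's 0.2% offset yield point. Split the extension difference as Δextension = ΔD_yield − ΔD₀, always subtracting control from treated, to show what each end contributes.

5. List both contributions beside elongation and stress, as spacing alone does not give load. Conclude that the banding opens wider only if the treated spacing itself is larger.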